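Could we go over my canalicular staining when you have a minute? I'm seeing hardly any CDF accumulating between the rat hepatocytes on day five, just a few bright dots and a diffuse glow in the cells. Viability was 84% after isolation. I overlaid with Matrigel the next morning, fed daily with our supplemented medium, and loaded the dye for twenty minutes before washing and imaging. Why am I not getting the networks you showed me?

My best guess is that the canaliculi haven't connected, usually because the monolayer is sparse or the overlay gelled poorly. The glow shows the dye is being cleaved, and 84% viability is reasonable.

Check an unwashed well under phase contrast. If there are gaps and few bright channels between cells, replate near confluence and overlay with 0.25 mg/mL Matrigel in ice-cold medium. Feed gently, confirm the medium contains about 100 nM dexamethasone, and try day four.

If channels are visible, you're probably losing dye during washing, since calcium-free PBS opens tight junctions. Load 2 to 5 µM CDFDA for ten minutes, use warm HBSS with calcium and magnesium throughout, and image immediately. Try that on a spare well today, and if the channels stay dark, stain for Mrp2 to check its localization.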